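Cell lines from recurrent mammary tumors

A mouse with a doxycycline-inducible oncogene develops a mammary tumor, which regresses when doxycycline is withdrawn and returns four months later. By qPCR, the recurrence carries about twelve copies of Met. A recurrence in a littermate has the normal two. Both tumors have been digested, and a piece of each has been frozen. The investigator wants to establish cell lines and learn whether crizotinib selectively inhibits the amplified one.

Cells with extra copies of Met can still need its ligand, hepatocyte growth factor (HGF), to proliferate. Stroma can supply HGF in a tumor, but serum, EGF and insulin may not replace it in a dish. A deprived culture may stall or be overtaken by non-amplified cells. It can also appear drug-insensitive, because there is little growth to inhibit. The essential precautions are to supply HGF from the first plating and to test the drug both with and without it.

1. Prepare doxycycline-free DMEM with 10% serum, 1% glutamine stock, 1% penicillin/streptomycin, 10 ng/mL EGF and 5 µg/mL insulin.
2. Plate most of each digest with 250 ng/mL recombinant HGF, and a smaller portion without it.
3. Measure Met copy number by qPCR in the frozen tumor and early passages, normalizing to a reference gene and normal tissue. A decline suggests overgrowth or amplicon loss.
4. Bank cells, then find the lowest HGF dose that preserves growth and amplification. The starting dose is not an established optimum.
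5. Grow both lines for three days in vehicle, HGF, 500 nM crizotinib, or HGF plus crizotinib.
6. Calculate doublings as log2(final count/starting count), comparing drug with vehicle at the same HGF level.
7. Confirm that HGF raises phospho-Met and crizotinib lowers it.

A ligand-dependent line grows little until given HGF, and crizotinib removes the gain. A Met-independent line grows similarly in all four conditions. Drug-sensitive growth without added HGF suggests constitutive or autocrine signaling. Resistance can never be inferred when the matched control failed to grow.

Direct evidence for this dependence is thin, results differ among laboratories, and loss of amplified cells without HGF is an inferred risk. Derivation in HGF may itself favor dependence, so check each line against its unsupplemented culture. Omit HGF for lines that prove independent of it, since it may reduce their drug sensitivity.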